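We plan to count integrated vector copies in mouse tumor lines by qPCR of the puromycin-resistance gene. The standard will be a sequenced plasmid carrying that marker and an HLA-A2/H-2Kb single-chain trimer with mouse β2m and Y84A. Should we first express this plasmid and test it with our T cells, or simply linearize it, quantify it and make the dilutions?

A conventional design grafted onto a mixed-species protein can lose its function, and yours may have. With mouse β2m and either Y84A or a disulfide trap, this chimera can go unnoticed by a working TCR. For antigen presentation I'd start from human β2m, native Y84 and H74L, though why that combination works is unknown.

Such a failure matters only when something has to recognize the protein. Your plasmid is serving as DNA, and the marker will amplify identically whether or not the trimer works. Take the second route: linearize, quantify and run your usual tenfold series.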